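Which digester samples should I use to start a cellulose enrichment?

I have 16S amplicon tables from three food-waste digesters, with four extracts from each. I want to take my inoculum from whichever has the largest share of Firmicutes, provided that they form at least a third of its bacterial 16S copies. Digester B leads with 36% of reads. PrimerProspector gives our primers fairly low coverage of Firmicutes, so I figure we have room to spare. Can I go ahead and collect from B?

Your "room to spare" comes from a database prediction, which cannot tell you whether 36% is too low or too high. Reads are shared out competitively: a group gains whenever it amplifies better than its sample's average. Your Firmicutes might match well locally or face worse-matched neighbors. B could be below your threshold, and different competitors in each digester could even change the ranking.

The decisive check is qPCR on the extracts you sequenced. Measure Firmicutes, the other dominant or flagged groups, and total bacteria, ideally with two total assays. Use plasmid standards, and inspect efficiencies and melting curves. Then calculate:

qPCR share = group copies / total bacterial copies.

Bias ratio = read share / qPCR share.

Look for ratios above one as carefully as ratios below one, using replicate scatter to judge them. An excess in any group pushes the others down. Calculate the rank correlation between the two sets of shares as well.

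Next, rescore your primers and some alternatives against a current database, using plain mismatch totals alongside the weighted scores. Plain totals may follow the reads more closely, although the evidence is thin and comes from soil.

If agreement with qPCR is poor, sequence the same replicates with the alternatives under your routine conditions. Classify each length peak before size selection, since short V3 products can be real Alphaproteobacteria. Keep the pair with the best balance of qPCR agreement, richness at equal depth, repeatability, and few organelle reads.

Collect from B if its lead and its margin over one third survive these checks. If the methods disagree enough to change your choice, use shotgun sequencing or a mock community, because qPCR primers have biases too. Real losses remain possible, especially with 3′ mismatches or strict annealing, but dividing by predicted coverage will not correct them.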